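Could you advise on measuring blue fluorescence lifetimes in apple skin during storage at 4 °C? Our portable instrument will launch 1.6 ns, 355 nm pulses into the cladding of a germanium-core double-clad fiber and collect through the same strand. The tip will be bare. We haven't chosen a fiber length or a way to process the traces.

Your signal travels through material that can respond to light itself, and a detector lumps such contributions together. Microbiologists meet this when bacteria lighten a dark broth, masking the cloudiness that measures their growth. Your equivalent of the broth is the fiber, whose early fluorescence would probably make the skin's lifetimes look too short.

They have to subtract their background, but you may be able to wait yours out. In similar tissue probes, it comes mainly from the launch end, one round trip ahead of the sample. Start with 1.6 m, giving about 16 ns of separation, and gate from the valley through five to seven lifetimes. Since your instrument is different, confirm that a saline trace is flat within the gate. If it isn't, add fiber or subtract that blank.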